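In female mice after 12 weeks of spinal cord compression in the neck, those lacking the gene Mir21 take shorter hindlimb strides than wild-type mice, yet swim faster and stay longer on a rotating rod (rotarod). Judging motor function by gait alone would rank them worse and miss a performance advantage of more than half.

The knockouts also have heightened sensory responses, so guarding against pain is a possible explanation. Their heat sensitivity differs as early as their gait does, but touch sensitivity differs weeks later. Alternatively, they may walk differently regardless of injury.

Whatever the cause, pair gait analysis with swimming and rotarod. These expose the disagreement, though it isn't established that they are unaffected by pain or catch every motor deficit.

For swimming, film mice in water at 25–30°C and calculate speed from continuous swims without wall contact. For rotarod, train at low speed for 30 minutes daily over five days. Then average three runs accelerating from 3.5 to 35 rpm, capped at 500 seconds. Sham-operated mice reach that cap, so compare them by swimming. Saving rotarod for the endpoint is a precaution against training acting as rehabilitation, but leaves you without earlier scores.

One workable way to measure sensitivity is to acclimatize mice for an hour, touch each paw ten times with a 0.4 g von Frey filament, and count withdrawals. Exclude mice with more than two withdrawals before surgery from this analysis. For heat sensitivity, average three tail flick latencies.

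The cheapest check is to add one swim test and one filament session to the endpoint gait session. Include shams of each group, and compare strides at matched walking speed.

1. If gait and swimming rank the groups alike, keep using gait.
2. If they disagree and shams show the same gait difference, treat it as a baseline trait and compare each group with its own shams.
3. If they disagree only after injury, first try repeating gait and filament tests with a non-sedating analgesic and with vehicle. If the gait gap closes with analgesic but not vehicle, that supports guarding. If it persists while sensitivity falls, paw sensitivity probably isn't responsible, though neck pain could be. If neither changes, the test is inconclusive.

Whether the reversal extends to males, rats, other cord or nerve injuries, or other manipulations affecting inflammation or sensation isn't established, so run the check in those cases.

If your question is how an animal walks spontaneously, gait analysis is the right measure. To claim better or worse motor capacity, add a performance test, and report both results separately when they disagree.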